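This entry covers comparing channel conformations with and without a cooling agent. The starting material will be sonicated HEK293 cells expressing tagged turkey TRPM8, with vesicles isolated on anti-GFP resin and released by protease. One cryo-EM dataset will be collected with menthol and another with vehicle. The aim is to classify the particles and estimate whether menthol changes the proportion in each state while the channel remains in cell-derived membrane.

A rushed comparison could report no change in state when the images were simply too noisy to tell states apart. Avian TRPM8 vesicles have poor signal-to-noise when affinity capture is the only purification. Size exclusion greatly improves contrast and distribution, so build it into both conditions before attempting to count particles. How it produces that improvement is still uncertain.

1. Start from about one litre of culture per condition and keep all samples cold. Process both conditions alike, so that handling differences are not mistaken for ligand effects.
2. Equilibrate a Superose 6 Increase 10/300 column in elution buffer and get the freezing equipment ready, so that the finished sample will not have to wait.
3. Reduce each eluate to 0.5 ml in a 100 kDa regenerated-cellulose centrifugal filter. This gives a volume suitable for injection.
4. Centrifuge at 10,000g for 2 minutes at 4 °C and load the supernatant, leaving any pellet behind to protect the column.
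5. Pool the void peak, typically at 8.5–9 ml. This is the critical choice, because the vesicles elute here, ahead of where a detergent-solubilized channel would appear.
6. Concentrate each pool to about 30 µl in a 0.5 ml, 100 kDa filter, since the column dilutes the sample. Keep it on ice.
7. Add menthol or matched vehicle and prepare grids immediately, using the same settings for both.
8. Screen contrast, distribution and two-dimensional classes at matched defocus. Unequal image quality can distort the apparent state proportions.

The column does not remove conformational heterogeneity, so expect a mixture of states even in excellent images. If both samples still image poorly, work on expression, vesicle size, concentration and ice thickness before collecting. Once both give clear micrographs, collect the full datasets and classify them with the same procedure.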